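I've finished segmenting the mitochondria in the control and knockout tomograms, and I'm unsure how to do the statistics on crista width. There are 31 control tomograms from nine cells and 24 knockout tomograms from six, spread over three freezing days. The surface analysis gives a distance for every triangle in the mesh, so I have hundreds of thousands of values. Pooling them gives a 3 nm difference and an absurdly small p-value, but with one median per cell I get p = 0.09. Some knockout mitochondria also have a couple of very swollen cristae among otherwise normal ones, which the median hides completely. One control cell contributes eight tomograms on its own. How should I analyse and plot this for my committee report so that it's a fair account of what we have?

Use the cell as your unit, and report the width difference as suggestive but unresolved. Drop the pooled p-value, because neighbouring triangles aren't independent measurements. With nine cells against six, p = 0.09 doesn't establish that there is no effect either, so lead with the difference between genotypes and its 95% confidence interval.

I'd take an area-weighted median width for each crista, excluding mesh edges and regions poorly defined by the missing wedge, then take the median of those for each cell. Fit a linear model to the 15 values with genotype and freezing day as fixed effects, checking that both genotypes were frozen on shared days. Your eight-tomogram cell then counts once. A mixed model with cristae nested in mitochondria and cells is a good alternative, but is unlikely to add much power. Report your original cell-level test too.

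Treat swelling as a separate outcome. Calculate the fraction of cristae per cell above a cutoff, such as the control 95th percentile with cells weighted equally, and compare genotypes by permuting cell labels within days. If individual cristae are hard to separate, use the fraction of membrane area. Label this exploratory, since you chose it after seeing the data, and check that your maximum search distance hasn't excluded the widest cristae.

For the figure, give each cell a column of faint crista points with a large marker for its median, coloured by day. Add panels showing the swollen fraction per cell and slices of typical and swollen cristae at the same scale.

You could write: "Median crista width differed by X nm (95% CI Y to Z; nine control and six knockout cells). Some knockout mitochondria contained markedly swollen cristae, which we will test in new data." For that collection, favour more cells with two or three tomograms each, and fix the cutoff beforehand.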